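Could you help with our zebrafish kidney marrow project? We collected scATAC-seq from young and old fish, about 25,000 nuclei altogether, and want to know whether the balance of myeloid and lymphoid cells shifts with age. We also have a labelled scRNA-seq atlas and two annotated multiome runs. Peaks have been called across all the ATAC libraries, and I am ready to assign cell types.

A quick transfer on those peaks could put cells in the wrong lineage and distort your age comparison. Each nucleus misses most peaks. Pooling counts by gene can give more accurate labels, probably because reduced noise compensates for the lost enhancers.

1. Make gene activity your ATAC input. Count gene body fragments plus 2 kb upstream, using one zebrafish annotation and one normalization for the multiome and ageing samples.
2. Retain the multiome as the link to the atlas in Seurat bridge integration, but calculate its ATAC reduction from these gene counts.
3. Project the young and old nuclei into that reduction, transfer the atlas labels, and tally lineages for each biological replicate.

The evidence comes from human marrow only, so verify the benefit in fish. After matching label categories, use one multiome run as the bridge to predict the other from its ATAC, then swap. Repeat with peaks, and choose whichever gives the lower misclassification rate averaged over cell types.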